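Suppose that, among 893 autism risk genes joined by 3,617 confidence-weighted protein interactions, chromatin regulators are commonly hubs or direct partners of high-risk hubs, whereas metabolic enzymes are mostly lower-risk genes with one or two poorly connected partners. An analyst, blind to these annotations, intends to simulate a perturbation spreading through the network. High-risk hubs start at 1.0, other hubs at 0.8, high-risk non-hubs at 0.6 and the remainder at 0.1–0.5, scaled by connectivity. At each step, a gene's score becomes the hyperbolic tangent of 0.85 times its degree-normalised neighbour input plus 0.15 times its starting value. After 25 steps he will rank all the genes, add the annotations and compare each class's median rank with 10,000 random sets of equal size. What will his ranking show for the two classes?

Let's follow what feeds each score. A gene receives a small, repeated contribution from its starting value and a larger one from its neighbours. Chromatin regulators generally start high or sit beside genes that do. Metabolic enzymes start low and have weakly seeded partners. Degree normalisation trims the hubs' advantage, but leaves that neighbourhood difference.

Could iteration flatten everything? With normalised input, the transient shrinks roughly as fast as 0.85 to the power 25, leaving about 2% or less, while the starting values are continually reinjected. If we use neighbour averaging, a neighbourhood seeded around 0.7 settles at roughly 0.47, and one seeded around 0.2 at roughly 0.19. The hyperbolic tangent compresses the gap without closing it.

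Could the order depend on choosing 0.85? Moving to 0.8 or 0.9 would shuffle close scores, especially where a gene's own seed and its neighbourhood disagree. To reverse these classes, we would need those two influences to favour different classes, and here both favour chromatin regulators.

So we expect chromatin regulators to concentrate towards the top, with a median rank better than random sets, and metabolic enzymes to fall towards the bottom, with a worse one. Significance will depend on class sizes. This separation reflects the risk labels and connectivity supplied to the model, so it isn't independent evidence of biological influence. To claim anything beyond those inputs, he would need random sets matched for degree and starting score.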